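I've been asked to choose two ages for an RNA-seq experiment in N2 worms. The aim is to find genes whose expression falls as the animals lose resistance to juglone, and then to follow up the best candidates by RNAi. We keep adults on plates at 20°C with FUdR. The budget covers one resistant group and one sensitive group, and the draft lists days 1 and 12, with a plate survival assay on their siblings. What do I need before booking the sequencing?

My gene list will only be as good as the labels "resistant" and "sensitive", and the draft has them reversed. In N2 kept like ours, day 1 adults survive acute juglone worse than day 12 adults do. Resistance is greatest near day 3. Sequencing days 1 and 12 would straddle the rise and the fall, and I'd be choosing RNAi targets to explain a loss that those samples don't show.

So the survival work has to choose the ages. Results vary from lab to lab, which means I need our own curve.

First, I'll stagger synchronized populations to reach days 1, 3, 5, 8 and 12 together, on 25 µM FUdR from adulthood. I'll freeze siblings from every age, since pellets cost little.

Second, I'll run three plate assays side by side, each with at least three biological replicates of 20 worms per age. Fresh 240 µM juglone gets hourly counts, 2 mM paraquat with 25 µM FUdR gets daily counts, and 37°C gets hourly counts for 8 hours.

Third, I'll repeat days 1 and 2 without FUdR on juglone and heat. Juglone resistance rises between those days regardless, but the drug can help worms survive heat. If it reorders the ages, I'll report the two conditions separately.

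Fourth, I'll apply repeated measures ANOVA to the hourly assays and a log-rank test to paraquat, then compare rankings. That helps me interpret the genes, because survival reflects internal dose as well as defenses. Day 1 worms may take up more juglone, which is untested, or their defenses may still be strengthening. The age series serves me in either case.

I expect juglone and paraquat resistance both to crest near day 3. I'll submit the pellets from our juglone peak as the resistant group and the day 12 pellets as the sensitive group.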